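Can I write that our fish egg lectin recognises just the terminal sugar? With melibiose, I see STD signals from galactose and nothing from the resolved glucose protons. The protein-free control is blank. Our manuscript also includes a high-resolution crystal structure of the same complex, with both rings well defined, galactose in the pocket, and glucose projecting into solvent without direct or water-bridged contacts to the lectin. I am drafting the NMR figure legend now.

Yes, you can. The time to hesitate is when missing STD signals are your only grounds for dismissing a residue. The experiment does not directly see hydroxyl hydrogen bonds in D2O, and the protons nearest a contact may fall in a crowded region. An apparently silent neighbour can then be necessary for binding, which you would investigate with the terminal sugar's methyl glycoside and a linkage isomer.

Your structure already answers that concern. You can see the glucose, and it touches nothing on the lectin, so there is no glucose contact for the NMR to have overlooked. Had that ring merely been missing from the density, I would be less comfortable.

Make the standard figure. For every resolved proton, subtract the on-resonance intensity from the off-resonance intensity and divide by the latter. Scale the largest value to 100%, and label overlapping positions as undetermined. Your legend can say that saturation transfer is detected only on galactose, in agreement with the crystal structure, where galactose makes all the contacts. That statement needs no additional experiments.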